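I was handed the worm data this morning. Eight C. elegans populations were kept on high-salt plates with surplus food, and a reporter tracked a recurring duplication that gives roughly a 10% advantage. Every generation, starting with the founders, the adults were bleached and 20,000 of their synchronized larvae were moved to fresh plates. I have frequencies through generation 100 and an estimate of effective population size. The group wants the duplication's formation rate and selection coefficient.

An advantage that large would worry me in a chemostat. There, Wright–Fisher leaves out overlapping generations, nutrient-dependent growth and start-up, and can inflate the formation rate severalfold while fitting nicely. But bleaching removes every parent, and these worms had ample food and a fixed census from the beginning. The experiment really does advance in the discrete generations that the model assumes. I'll fit Wright–Fisher to each population using the supplied effective size, run my usual fit checks, and report both parameters with their intervals and no correction.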